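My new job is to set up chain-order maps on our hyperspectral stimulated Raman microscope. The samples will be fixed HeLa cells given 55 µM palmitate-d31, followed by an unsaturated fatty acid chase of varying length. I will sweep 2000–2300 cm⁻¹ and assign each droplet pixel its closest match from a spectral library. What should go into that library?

The natural choice is palmitic acid-d31 blended with oleic acid, but although those spectra vary with ratio, none reproduces the ordered droplet band of fixed, palmitate-loaded HeLa cells. My software would still pick a winner, and it would have the wrong shape.

I need the phospholipids DOPC and DPPC-d62. Ratios of 0–8 reach across nearly the whole cellular range, and my unchased droplets should look like almost pure DPPC-d62.

Our spectral resolution affects band width, so I must record the library on this microscope at the imaging temperature. I'll dry both kinds of blend at 0, 1, 2, 4 and 8, check that several positions agree, and overlay droplets with no chase and the longest chase. I expect the most ordered ones to peak a little below the pure phospholipid.

If both ends otherwise match, I'll record DOPC/DPPC-d62 in half-unit steps, normalize, interpolate, and fit with background and a linear baseline. The maps will show ratio as an order index, with a separate color for out-of-range pixels.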